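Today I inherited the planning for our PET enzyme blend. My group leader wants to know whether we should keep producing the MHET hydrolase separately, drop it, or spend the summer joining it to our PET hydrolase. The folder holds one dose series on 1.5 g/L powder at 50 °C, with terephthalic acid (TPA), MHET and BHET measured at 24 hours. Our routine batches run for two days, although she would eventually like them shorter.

My recommendation depends on the helper's value at harvest, and the folder covers only the first day. Free helper can interfere from the beginning, even in small amounts, while clearing MHET helps only once that inhibitor would have built up. I could find conversion falling with every addition at 24 hours and wrongly abandon an enzyme whose middle dose wins around 48.

First, I will fix the PET hydrolase loading and set helper-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1 at our working solids loading. Most importantly, I will sample at 12, 24, 36 and 48 hours, and later if the gaps are still closing.

Second, I will compute conversion as 192.2 g/mol times the combined moles of the three products, over initial PET mass. Purity is TPA's share of those moles, and TPA yield is conversion times purity. I need separate columns because purity can improve while digestion slows.

Third, I will divide each conversion by the helper-free result from the same hour. Values under one show net interference. I will select the best dose at our harvest time and confirm it in a new series. Reports from other labs disagree, and another pair or thicker slurry could behave differently, so that check matters.

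Fourth, I will test the explanation. Catalytically inactive helper should expose interference without relief. Spiking helper-free reactions with realistic MHET concentrations, then subtracting the spike from the products, will show how much inhibition there is to remove.

If a mixture wins at two days, I can recommend keeping it for current batches. If it loses at one day, shorter batches justify screening fusions. I would vary domain order and linker, include an N-terminal helper with flexible linkers of 20–36 residues, and favor predicted structures with an open hydrolase cleft. Many fusions may fail, and an unstable one can lose an early lead, so each needs a full time course against equimolar hydrolase alone.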